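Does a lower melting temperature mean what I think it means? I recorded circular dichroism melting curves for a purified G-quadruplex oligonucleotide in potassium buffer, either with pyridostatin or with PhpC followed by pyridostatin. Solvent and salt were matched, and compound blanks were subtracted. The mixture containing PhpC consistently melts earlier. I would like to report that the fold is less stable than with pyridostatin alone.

Best answer: Yes, that reading is right. Direct comparison becomes unreliable when live cells receive PhpC before pre-extraction, fixation and azMultiTASQ staining, because PhpC itself can add foci and conceal suppression. You are following purified DNA in a cuvette, so there is no cellular foci baseline to rise. Fit every curve the same way, subtract the melting temperature with pyridostatin from that with both compounds, and report the mean difference and its confidence interval across independent preparations. A reliably negative difference shows lower thermal stability in the presence of PhpC.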